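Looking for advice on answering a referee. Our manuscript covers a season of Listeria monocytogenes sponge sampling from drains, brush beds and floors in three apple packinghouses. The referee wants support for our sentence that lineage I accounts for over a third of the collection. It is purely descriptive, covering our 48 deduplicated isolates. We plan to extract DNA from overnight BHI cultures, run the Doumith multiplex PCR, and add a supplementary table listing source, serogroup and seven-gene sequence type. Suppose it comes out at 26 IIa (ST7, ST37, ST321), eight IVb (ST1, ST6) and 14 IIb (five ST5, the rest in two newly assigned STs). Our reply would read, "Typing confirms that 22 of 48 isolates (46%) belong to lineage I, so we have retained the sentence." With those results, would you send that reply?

Serogroups IIb and IVb normally belong to lineage I, and 14 plus eight gives 22 of 48, or 46%. Repeated recovery of resident strains or having only three packinghouses would matter for a prevalence claim, but you are describing a deduplicated collection. Some lineage III strains can be mistaken for lineage I by serotype, but your IVb isolates are ST1 and ST6, both firmly lineage I. So is ST5, while your IIa types are all lineage II.

That secures 13 of 48, or 27%. Exceeding a third takes 17, so your sentence depends on the nine isolates with new STs. A new ST number says only that the allele profile had not been registered, which leaves their lineage resting on the IIb band pattern. That pattern consists of prs, found across the genus, and a single further marker, ORF2819. It does not establish lineage, or even species, on its own. Packinghouse drains and brushes can harbor other Listeria, and the MLST scheme also accommodates related species, so receiving an ST does not close the gap.

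The new types may well be close relatives of familiar lineage I clones. Still, the table would look just as tidy if they were something else, and you would already hold the sequences needed to find out. Concatenate the seven loci for each new ST and place them in a tree with references from all four lineages and neighboring Listeria species. That takes an afternoon and no bench work.

I am confident the reply should wait for that comparison. If both STs fall within lineage I, send it with the placement stated. Otherwise, correct the count, remove any other species from the denominator, and keep the sentence only if the fraction still exceeds a third.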